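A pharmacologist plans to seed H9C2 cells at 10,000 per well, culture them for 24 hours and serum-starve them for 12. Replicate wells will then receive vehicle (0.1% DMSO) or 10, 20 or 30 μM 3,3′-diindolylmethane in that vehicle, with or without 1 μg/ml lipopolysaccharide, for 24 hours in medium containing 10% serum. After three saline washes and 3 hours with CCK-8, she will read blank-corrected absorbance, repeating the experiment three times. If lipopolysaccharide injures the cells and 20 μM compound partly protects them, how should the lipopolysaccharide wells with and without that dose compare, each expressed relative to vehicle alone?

Let's follow a cell through the plate. It attaches and grows for a day, slows during twelve hours without serum, then gets serum back along with its treatment. It resumes growth while meeting lipopolysaccharide, with serum supplying proteins that help it respond. Control cells go through the same starvation and refeeding.

Our cell also spends 24 hours in 0.1% DMSO. Could that distort the comparison? H9C2 cells generally tolerate this concentration, with appreciable toxicity usually needing roughly five to ten times more. Every group receives the same amount, including the reference wells, so any small effect is shared. It would take a strong interaction with treatment to change the ordering, which is unlikely at this dose.

Next come three saline washes and three hours with CCK-8. A badly injured cell may detach, but losing it lowers the signal in the same direction as the injury. A survivor might begin recovering once the stimulus is gone, but three hours is too short to replace lost cells or plausibly erase a day's damage. It reduces the dye according to its remaining metabolic activity.

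The compound could itself alter growth or dye reduction, particularly at the highest dose. We have compound-only wells to show that, and washing removes nearly all free compound before the dye arrives.

So, given injury and partial protection, we expect lipopolysaccharide alone to read below 100% of vehicle, and lipopolysaccharide plus 20 μM compound to read higher while remaining below 100%. Purely as an illustration, that might be 70% and 85%. With the 20 μM compound-only wells near vehicle, she can read the difference as partial preservation of viable, metabolically active cells.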